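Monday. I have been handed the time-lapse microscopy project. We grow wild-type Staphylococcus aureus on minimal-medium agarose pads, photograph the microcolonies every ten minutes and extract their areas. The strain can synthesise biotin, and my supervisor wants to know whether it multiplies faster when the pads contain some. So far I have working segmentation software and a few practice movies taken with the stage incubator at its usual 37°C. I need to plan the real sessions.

A growth rate reflects whatever limits the cells under those conditions, and making biotin need not be limiting at the optimum. I could therefore film flawless movies at 37°C and miss a benefit that appears in cooler cells. The stage temperature is my biggest decision.

My first session will be at 30°C, where biotin may make growth roughly half again as fast. Membrane adaptation might raise demand for it, since fatty acid synthesis requires biotin, but that explanation is unproven. The size comes from liquid culture, and labs do not all agree, so I will check it on my pads and add sessions at 37°C and above.

I need streptavidin-treated medium, washed and heavily diluted cells, and pads with either no biotin or 4 nM. A synthesis mutant should form sustained colonies only on supplemented pads, which also checks the agarose.

I will fit ln(area) against time while colonies expand exponentially in one layer, then take ln2/slope as the doubling time. Every value will be labelled with its temperature and medium.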